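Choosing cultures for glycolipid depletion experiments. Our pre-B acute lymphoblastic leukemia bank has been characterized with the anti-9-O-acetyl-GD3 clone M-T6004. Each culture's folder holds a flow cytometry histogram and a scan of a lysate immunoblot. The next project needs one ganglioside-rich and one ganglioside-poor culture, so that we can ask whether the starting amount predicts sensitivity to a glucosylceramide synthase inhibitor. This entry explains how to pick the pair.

Base the choice on a lipid measurement. M-T6004, like D1.1, binds many proteins in pre-B leukemia extracts, so the brightest culture need not have the most ganglioside. A pair chosen by fluorescence could undermine the whole drug experiment.

1. Rank the cultures by mass spectrometry or thin-layer immuno-overlay of lipids from equal cell numbers. Omit alkaline cleanup, which strips O-acetyl groups.

2. Investigate the protein contribution in your candidates. Lyse them in 1% Triton X-100 at pH 7.4, and probe neighboring strips with M-T6004, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe. The probe detects 9-O-acetyl sialic acid, enough of which stays on proteins through SDS-PAGE and transfer.

3. Bind lysate to Cancer antennarius lectin in 50 mM calcium chloride, elute with 200 mM citrate, and blot input, flow-through and eluate. Look for retained bands near 100 kDa, containing sialylated nucleolin, and near 75 kDa. Many reactive proteins pass through, so they cannot all be assumed to be O-acetylated.

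4. Add sialidase to the eluate to test for sialylation. The upper band should vanish as nucleolin moves to about 75 kDa. A remaining doublet could mean resistant sugars or binding that needs no sialic acid.

5. Immunoprecipitate nucleolin and blot it with M-T6004, because matching size does not prove identity. Identify other bands by mass spectrometry.

6. Expose replicate strips to active 9-O-acetylesterase, inactive enzyme or buffer. Probe signal lost only with active enzyme demonstrates O-acetylation. Repeat with the antibody, whose need for that group on proteins is unproven.

7. Confirm the pair from step 1, and verify depletion after treatment with the same lipid assay. Staining that persists could come from protein and does not show that the inhibitor failed.

The expected sizes rest mainly on one patient-derived line, so file each culture's own pattern. Do not use band intensities to correct the histograms, since the protein share of cell staining is unknown.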